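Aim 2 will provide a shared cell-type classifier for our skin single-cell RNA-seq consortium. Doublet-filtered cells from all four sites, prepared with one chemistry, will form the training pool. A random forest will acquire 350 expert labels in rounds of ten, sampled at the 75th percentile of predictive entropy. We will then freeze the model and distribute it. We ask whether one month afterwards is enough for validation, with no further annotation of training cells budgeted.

Transfer between sites is the obvious concern, but all four contribute training cells and share a chemistry.

My reservation is that the schedule commits the entire budget to one intermediate band of a priority score. Such a band looks like a hedge between aggressive and unselective sampling. In practice it can be worse than either, since it neither surveys the population nor visits the cases of highest priority, which probably have the most to teach.

Here the score is entropy, and the neglected cells plausibly include uncommon skin populations and closely related keratinocyte states. Although this account is unproven, selection at the 75th percentile consistently underperforms random selection on doublet-filtered expression data. The size of the deficit would have to be measured. A month might be ample to discover a weak classifier, but the applicants would have no labels left to repair it.

I would support the timetable after a change to the acquisition step. Doublet removal should remain separate, with no uncertainty cutoff serving as a second filter. Start from about 20 cells chosen by cycling through the expected types and taking the strongest marker expression for each. Then label the ten highest-entropy cells, retrain, and repeat to 350, letting the expert reject suspicious cells individually. Any softer cutoff, even the 95th percentile, should be tested against random selection on reference labels before it enters the protocol.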